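What else could be moving your score? In super-resolution microscopy, two proteins are judged to lie together by correlating their images. A scarce protein shows up as faint, patchy dots, and this noise probably drags the correlation down. Cells that merely make more of it can then seem to have relocated it.

Plant breeders may judge resistance to a wilt fungus by how well infected plants keep their height. In Arabidopsis, fast-developing families tend to stay taller yet carry more fungus, probably because developmental speed links the two. Choosing by height can favour susceptible plants. In both cases, an incidental trait lifts the score.

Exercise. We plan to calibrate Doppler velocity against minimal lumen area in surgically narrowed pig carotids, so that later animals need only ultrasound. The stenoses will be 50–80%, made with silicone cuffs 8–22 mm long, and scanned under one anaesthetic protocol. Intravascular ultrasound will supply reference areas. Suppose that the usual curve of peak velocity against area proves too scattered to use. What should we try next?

Solution. The curve assigns velocity to one property while another varies freely, so some apparent noise may be systematic. Velocity corresponds to the correlation or plant height, area to location or resistance, and cuff length to abundance or developmental speed. If length raises velocity, long cuffs will be judged too tight, and adding animals won't remove the error.

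The analogies cannot supply that direction. It comes from human internal carotid stenoses of at least 50%, where lesions of about 7 mm or more can produce faster jets as they lengthen, at equal area. Nobody knows why, laboratories report mixed results, and cuffed pig arteries may behave differently.

Measure each narrowing's total length by angiography, and plot the calibration residuals against it. An upward trend would support the suspicion. Then fit velocity against length divided by area, deriving new coefficients for pigs. Adopt that model only if, in held-out animals, it predicts area better than velocity alone and its errors no longer trend with length.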